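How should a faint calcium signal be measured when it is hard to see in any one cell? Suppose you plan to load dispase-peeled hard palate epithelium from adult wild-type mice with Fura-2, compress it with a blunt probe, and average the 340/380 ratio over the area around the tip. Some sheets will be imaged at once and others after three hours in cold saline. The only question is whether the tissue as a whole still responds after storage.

Regional averaging is appropriate for this question. It causes trouble when the result is credited to Merkel cells, because other cells in peeled oral epithelium also respond to compression, with Fura-2 signals two to three times as large. A claim about Merkel cells needs individually resolved cells and an identity supported by keratin 8 staining.

Your storage test assigns the response to no cell type. Any epithelial cell that responds is part of what you want to measure, so the answer holds whichever cells supply the signal.

Draw a region of the same size and position relative to the probe in every sheet. Subtract background at each wavelength, calculate the 340/380 ratio, and take the peak rise above the baseline recorded before compression. Keep dye loading, recording temperature and probe displacement the same for fresh and stored tissue. Average repeated presses within each sheet, and treat mice as the replicates.

Go ahead with the regional average, and report it as the compression response of the epithelium.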